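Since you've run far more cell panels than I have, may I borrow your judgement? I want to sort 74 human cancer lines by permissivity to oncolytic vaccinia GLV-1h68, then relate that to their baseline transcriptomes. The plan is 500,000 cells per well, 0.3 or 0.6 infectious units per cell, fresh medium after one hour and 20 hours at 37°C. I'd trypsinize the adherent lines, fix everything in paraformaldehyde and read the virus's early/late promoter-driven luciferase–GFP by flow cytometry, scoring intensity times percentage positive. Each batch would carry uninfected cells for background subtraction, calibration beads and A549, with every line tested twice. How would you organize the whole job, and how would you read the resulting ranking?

Let's start with what this assay relies on. It suits monolayers such as A549, where cells meet the virus evenly, stay recoverable and make GFP in step with the infection. We need to know whether that holds across 74 lines.

Could GFP part company with replication? An early/late promoter gives some signal even in an abortive infection. However, the virus's own cytoplasmic polymerase transcribes it, and most output by 20 hours comes from the late phase, which requires genome replication. Lines blocked early will therefore be dim. An assembly defect could leave a line bright but unproductive, but such defects would have to be common to scramble our ranking, and we'd expect only occasional exceptions.

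Do we recover every line fairly? Vaccinia rounds and loosens cells, so discarding the harvest medium could penalize the most permissive lines. Losses should be modest at this dose and time, and pooling medium and rinse with the trypsinized cells covers them.

So we can go ahead. We'd use aliquots of one titred stock, mix tissue types across batches and put each line's repeat on another day. We'd count cells at infection, match inoculum volumes for suspension and adherent lines, and take baseline RNA from parallel uninfected cultures. With fixation held constant, we'd gate against each line's own background, calibrate intensity with the beads and correct batch drift with A549.

We'd rank log scores at each dose, combine them and keep both components visible. If a line is as infectable as the titration cells, the first round reaches about 26% and 45% of cells, so much higher percentages suggest spread or more efficient entry. We can read the ranking as relative permissivity over the first 20 hours, with dependable extremes and interchangeable near neighbours, and relate it to the transcriptomes as a continuous score, allowing for lineage.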